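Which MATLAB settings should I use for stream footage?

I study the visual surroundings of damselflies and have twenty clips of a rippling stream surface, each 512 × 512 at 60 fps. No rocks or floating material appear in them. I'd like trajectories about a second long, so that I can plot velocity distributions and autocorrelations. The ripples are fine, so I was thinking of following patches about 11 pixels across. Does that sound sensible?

Go much bigger. On this kind of surface, even the default 31-pixel Kanade-Lucas-Tomasi window can leap to a wrong location. The likely cause is that a small patch holds a changing ripple that resembles its neighbours, while coarse pyramid levels put faraway lookalikes within reach. Those leaps would fatten your distribution's tails and weaken your autocorrelation. Start here:

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

The big block matches a whole group of ripples, and one level keeps it searching locally. The 8-pixel tolerance is deliberate, as demanding 0.25 pixels can throw away most of your tracks.

Run `detectMinEigenFeatures` on many seed frames and track 32 frames in both directions from each. Difference the positions to get velocities, then subtract one mean across all tracks.

These numbers were tuned informally on a handful of movies, so inspect overlays, speed spikes and track survival at widths of 31, 65 and 129. Expect slower runs and some loss of fine motion, and remember that you are measuring the image's movement, which may differ from the current.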